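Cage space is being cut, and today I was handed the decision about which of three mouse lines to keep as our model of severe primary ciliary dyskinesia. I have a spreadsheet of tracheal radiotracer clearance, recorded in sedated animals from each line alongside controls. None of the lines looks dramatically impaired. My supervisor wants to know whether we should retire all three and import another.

These mice were breathing, so I could be discarding exactly the model we want. Airflow alone can produce about 80% of control clearance. Nor is it a fixed offset, since working cilia leave it little to add.

Before choosing, I will place tracer in freshly euthanized mice and image at once, with bodies level at 37°C. I will divide each line's early slope by that of identically handled controls, looking for values near zero.

Not every lab finds this pattern, so I must see controls keep clearing and established immotile mutants stall.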